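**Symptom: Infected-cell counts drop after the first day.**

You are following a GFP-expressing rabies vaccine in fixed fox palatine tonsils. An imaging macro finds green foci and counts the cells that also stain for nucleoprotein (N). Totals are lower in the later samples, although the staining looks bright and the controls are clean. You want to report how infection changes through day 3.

**Likely cause:** The macro makes GFP a condition of being counted. That works on day 1, when the two labels mark the same cells. From day 2, N accumulates and even intensely stained cells can lack GFP, probably because N inclusions outlast the soluble reporter. Some or all of your decline may come from rejecting them.

**Remedy:** Let N alone decide whether a cell is infected.

1. Confirm that slices were sampled systematically, are about 150 µm thick and retain their surface epithelium.
2. Use rabbit anti-N, a red or far-red secondary and Hoechst. If you clear the tissue, verify that the treatment preserves GFP.
3. Select foci again from tiled N overviews. Rescoring old stacks cannot recover foci the macro never visited.
4. Image the channels sequentially, using 405 nm for nuclei, 488 nm for GFP and 561 nm for Alexa 568. Make sure inclusions are resolved.
5. Derive an N cutoff from unvaccinated and secondary-only samples, and accept each nucleated cell whose cytoplasm exceeds it.
6. Only then read GFP. Tabulate double-positive, N-only and GFP-only cells by fox and day.
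7. Compute density as (double-positive + N-only)/surveyed volume, retaining regions that had no foci.

**Verification:** Graph both markers' densities over time, together with N-only/(double-positive + N-only). If N holds steady while green falls, suspect loss of the reporter. N-only cells should contain cytoplasmic inclusions, so flag fragments and staining restricted to phagosomes. For GFP-only cells, investigate autofluorescence and antibody penetration.

**Cautions:** Support for this pattern is sparse and qualitative, so use your own graph to judge its size. Anti-GFP staining is an untested remedy. Persistent N does not prove that a cell still makes virus, and a negative slice does not prove that vaccination failed.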